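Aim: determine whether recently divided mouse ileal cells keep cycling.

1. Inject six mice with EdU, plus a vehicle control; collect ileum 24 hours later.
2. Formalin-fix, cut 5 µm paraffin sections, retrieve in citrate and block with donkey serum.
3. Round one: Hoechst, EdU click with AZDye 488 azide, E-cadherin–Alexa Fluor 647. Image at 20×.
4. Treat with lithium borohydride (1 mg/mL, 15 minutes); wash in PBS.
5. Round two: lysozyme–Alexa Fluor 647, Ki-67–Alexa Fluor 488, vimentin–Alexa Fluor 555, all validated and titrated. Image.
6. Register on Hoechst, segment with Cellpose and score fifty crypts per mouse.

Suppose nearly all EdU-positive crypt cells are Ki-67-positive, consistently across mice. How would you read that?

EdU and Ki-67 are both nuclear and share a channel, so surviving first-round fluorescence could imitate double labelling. What in this protocol shows that the EdU signal is gone? Borohydride bleaches Alexa Fluor 488 on antibodies, but that does not establish that it clears a dye clicked densely onto DNA. EdU labelling is often so bright that even a modest residue could rival a directly conjugated antibody. No image is taken between bleaching and restaining, the vehicle mouse has no EdU to carry over, and antibody validation does not test bleaching.

Any residue would lie in precisely the nuclei being scored. It could push overlap towards 100% in every mouse, whether or not the cells were still cycling, so consistency offers no reassurance. High overlap is also plausible in crypts, and these images cannot separate the two explanations. Green signal in EdU-negative nuclei would show only that the antibody works.

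The double-positive fraction is therefore uninterpretable as it stands, supporting neither continued cycling nor exit. A second bleach would rest on the same untested assumption. Stain adjacent sections with Ki-67 in the 555 channel in place of vimentin, reserve 488 for EdU, and score the overlap from those.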